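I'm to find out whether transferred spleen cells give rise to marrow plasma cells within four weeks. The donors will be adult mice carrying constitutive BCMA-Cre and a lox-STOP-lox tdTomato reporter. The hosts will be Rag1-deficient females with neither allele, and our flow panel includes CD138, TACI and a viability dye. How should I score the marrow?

This label records a gene's whole history, while the gene's reputation rests on adults. Such labels can take in unrelated populations through expression at an overlooked stage. Indeed, BCMA-Cre marks the whole animal, probably because the gene fires briefly in 4- to 8-cell embryos, something a direct reporter in adults would never show. I should expect essentially every donor leukocyte to be red.

That would mislead me if red had to mean plasma cell, or past BCMA expression in a B cell. Here it need only mean donor. The hosts have no reporter to switch on, and the antibodies supply cell identity, so the timing of recombination cannot change my answer.

I'll use these donors as planned, gate live single CD138+TACI+ cells, and report the number that are tdTomato-positive per femur.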